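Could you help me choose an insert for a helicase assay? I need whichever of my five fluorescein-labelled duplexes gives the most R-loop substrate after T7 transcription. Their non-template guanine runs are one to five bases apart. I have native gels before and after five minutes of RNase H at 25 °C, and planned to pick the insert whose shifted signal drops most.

Rank them using the undigested lanes, dividing both R-loop bands together by total lane DNA. Stable quadruplexes in the displaced strand, especially short-looped ones, can let R-loops survive mild digestion, so your plan could reject the best insert.

Confirm that replacing GTP with ITP plus GMP eliminates both bands, that 7-deaza-GTP plus GMP eliminates only the slower, and that both run above a folded, untranscribed quadruplex marker. Reports of resistance conflict, so check yours with digestion time courses at 25 °C and 37 °C beside that marker.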